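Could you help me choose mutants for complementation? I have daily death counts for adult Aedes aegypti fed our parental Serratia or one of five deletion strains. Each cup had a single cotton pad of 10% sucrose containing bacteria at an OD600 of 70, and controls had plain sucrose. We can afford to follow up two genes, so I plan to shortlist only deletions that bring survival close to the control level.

Before shortlisting, repeat the assay with a separate sterile water feeder, keeping matched cups without water for every strain and the control. When dense bacterial sugar is the only drink, deaths reflect water restriction as well as infection. Your controls escape this because their sucrose supplies clean water. Water may add a few days with the parent but well over a week with an attenuated mutant, so your cutoff could discard the best candidate. Those sizes rest on limited evidence, so compare each strain's medians across conditions, then shortlist from the watered cups.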